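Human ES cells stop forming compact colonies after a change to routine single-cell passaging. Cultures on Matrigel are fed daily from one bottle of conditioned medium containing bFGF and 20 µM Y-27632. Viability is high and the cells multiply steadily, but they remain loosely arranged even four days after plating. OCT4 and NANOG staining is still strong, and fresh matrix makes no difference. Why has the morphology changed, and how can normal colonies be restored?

The likeliest cause is continuous exposure to 20 µM Y-27632. It is needed only for about the first 24 hours after dissociation, but because it is in your feeding bottle, the cells get a fresh dose every day. ROCK keeps myosin II active, and inhibiting it relaxes the tension that maintains E-cadherin junctions, so the cells stay loosely connected while surviving, dividing and expressing OCT4 and NANOG. Dose matters too. On Matrigel in conditioned medium, colonies generally hold together at 10 µM but loosen at 20 µM, though the threshold may vary by line. The effect is usually reversible.

Make up conditioned medium with bFGF and no inhibitor for daily feeds. Add Y-27632 only to the aliquot used for plating, at 10 µM, and replace that medium the next day. Seed at roughly 20,000 to 50,000 cells per cm² so that neighbours can join up readily. Keeping the inhibitor as small frozen aliquots of 10 mM stock makes it easy to add on the day.

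To confirm the cause, rinse one of two sister wells and switch it to inhibitor-free medium from the same conditioned batch, leaving the other as it is. The switched well should begin to tighten within a day or two and have smooth colony edges by about the third day, although full recovery can take a passage or two. Some death on withdrawal is expected. If it is heavy, withdraw at a higher density, or step down through 10 and 5 µM on successive days.

If the cells stay loose without inhibitor, test a new batch of conditioned medium with fresh bFGF, or a defined medium such as mTeSR1, since weak conditioning can also flatten colonies. At the same time, return to clump passaging for two or three splits, using 0.5 mM EDTA for about five minutes and no inhibitor.

Should that fail, thaw a vial frozen before the change. Repeated single-cell passaging can select for abnormal cells that still stain well for pluripotency markers, so check the karyotype and test for 20q11.21 gain before banking this culture, and about every ten passages if you continue with single cells.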